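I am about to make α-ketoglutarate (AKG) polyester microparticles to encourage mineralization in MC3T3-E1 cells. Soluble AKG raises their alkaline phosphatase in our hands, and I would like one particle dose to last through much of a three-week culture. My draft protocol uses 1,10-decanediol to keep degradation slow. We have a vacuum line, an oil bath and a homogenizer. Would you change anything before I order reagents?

Order 1,8-octanediol instead. These cells engulf the particles, and each AKG released brings one diol with it. Decanediol particles can suppress differentiation and amplify macrophage inflammation, whereas octanediol particles favor differentiation with little macrophage effect. Tolerability therefore matters more than slow degradation.

Stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours without catalyst, then purify and emulsify. The evidence covers only two diols, so confirm that your particles raise alkaline phosphatase and mineralization above untreated, diol-only and size-matched PLGA controls.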